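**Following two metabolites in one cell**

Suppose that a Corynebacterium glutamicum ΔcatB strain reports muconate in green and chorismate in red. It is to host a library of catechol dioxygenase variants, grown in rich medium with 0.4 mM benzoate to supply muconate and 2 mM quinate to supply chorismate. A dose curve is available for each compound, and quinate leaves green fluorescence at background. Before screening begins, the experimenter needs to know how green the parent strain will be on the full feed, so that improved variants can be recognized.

Most people would take the value from the benzoate curve, reasoning that cells without protocatechuate decarboxylase cannot turn quinate into muconate. That baseline is likely to be too low, making ordinary variants look improved. Fluorescence also reflects uptake, enzyme regulation and physiology, so a compound that is silent alone can amplify the response to a true precursor. Quinate does so in this background, even at about 0.1 mM.

Begin by titrating each precursor in the finished strain, since paired sensors can both lose dynamic range. Select doses below saturation and monitor growth, remembering that benzoate above roughly 1 mM can depress density and signal.

The decisive step is to measure the mixture. Prepare biological replicates with no precursor, benzoate (A), quinate (B), and both. Read both colors, preferably by flow cytometry to separate brightness from cell number. From the mean green values, calculate

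E = (F_AB − F_B)/(F_A − F_none).

This ratio compares the response to benzoate with and without quinate. Independence gives 1, and an excess beyond replicate variation indicates enhancement. If enhancement appears, dilute the quinate stepwise to find how little is needed.

Next, locate the cause. Repeat the four feeds with only the muconate sensor, where the effect should persist because it does not require the second reporter. Then repeat them after deleting qsuB. Its enzyme diverts quinate carbon to protocatechuate, which enters one branch of the β-ketoadipate pathway while benzoate enters the other. The deletion removes the enhancement and leaves the benzoate response similar. Recalibrate both sensors, because it also raises the chorismate response to quinate.

Finally, confirm muconate by HPLC or LC-MS before calling any cell a better producer. The interaction could be regulatory or metabolic, and the evidence is limited to fluorescence for this pair and host in rich medium. Its size must be measured in each new setting.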